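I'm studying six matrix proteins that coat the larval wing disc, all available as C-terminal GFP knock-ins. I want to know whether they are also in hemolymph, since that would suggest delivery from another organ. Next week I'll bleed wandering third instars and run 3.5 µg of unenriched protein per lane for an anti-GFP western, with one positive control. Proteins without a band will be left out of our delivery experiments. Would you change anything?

Yes, change the rule for leaving proteins out. As a ballpark, half or more of established circulating proteins give no band on such blots, so you could discard good candidates.

1. Most importantly, add several knock-in lines for proteins known to circulate, also with C-terminal GFP. A lone control can't reveal how frequently the assay misses.

2. Run them and your six beside untagged hemolymph, at 3.5 µg and about 14 µg. Treat the larger load as a test, since it may recover nothing.

3. Count correctly sized bands above background, and compare the two groups at each load.

4. If known proteins stay blank, see whether GFP immunoprecipitation retrieves them, which isn't assured.

5. For a crucial blank candidate, consider UAS overexpression of the tagged protein. This can produce a band, but the precedent is a single protein, it needs another line, and it won't demonstrate circulation at native levels.

If almost all known proteins show at one load, use it and trust blanks more. Otherwise, keep the blank matrix proteins on your list pending a different assay.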